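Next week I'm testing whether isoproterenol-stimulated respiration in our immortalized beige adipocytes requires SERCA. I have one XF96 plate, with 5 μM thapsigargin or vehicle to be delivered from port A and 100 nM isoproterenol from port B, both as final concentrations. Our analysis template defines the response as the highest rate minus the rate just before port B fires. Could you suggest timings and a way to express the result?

Take stable readings before any injection (B), read every six minutes for about an hour after thapsigargin or vehicle (D), and continue through the isoproterenol peak (P).

Most importantly, change the template. It calculates P − D, and thapsigargin can push D upward while P stays put, making an intact peak look partly blocked.

Plot the whole trace and express the sensitive fraction as 1 − (P − B)drug / (P − B)vehicle, using group means. Dependence is plausible only when P − B decreases in otherwise healthy cells. A decrease confined to P − D reflects the drug's effect at rest.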